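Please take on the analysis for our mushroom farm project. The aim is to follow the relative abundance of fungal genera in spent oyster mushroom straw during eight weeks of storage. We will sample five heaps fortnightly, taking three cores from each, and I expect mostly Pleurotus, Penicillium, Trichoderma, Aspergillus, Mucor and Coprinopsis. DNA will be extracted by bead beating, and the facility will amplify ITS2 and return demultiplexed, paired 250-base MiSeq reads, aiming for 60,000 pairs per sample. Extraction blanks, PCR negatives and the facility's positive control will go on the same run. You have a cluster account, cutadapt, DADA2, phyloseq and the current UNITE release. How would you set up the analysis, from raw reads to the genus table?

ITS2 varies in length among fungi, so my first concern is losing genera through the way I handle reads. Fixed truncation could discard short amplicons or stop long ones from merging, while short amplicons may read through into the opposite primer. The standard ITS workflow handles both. That workflow also leaves poor tails attached and discards whole pairs because of them, which is harmless only if the discarded reads are a random sample. Could quality depend on which fungus a read came from? Only experimental evidence, still limited, indicates that it can, as no principle would identify the genus. Trichoderma, which you expect, can lose forward-read quality abruptly near base 125 and almost disappear during filtering and merging. Relaxing maxEE is unlikely to help, because the bad tails still obstruct merging.

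I'll remove primers and their reverse complements with cutadapt, then apply paired-end Trimmomatic with SLIDINGWINDOW:5:20. DADA2 filtering will use maxN of 0, maxEE of 2, a minimum length of 50 and no fixed truncation, followed by error learning, denoising, merging and chimera removal. I'll classify against UNITE, review the controls and tabulate genera in phyloseq, with heaps as replicates.

Since trimming can cost long amplicons their overlap, I'll compare per-sample retention and genus counts with and without it, and soften the trimming if those amplicons disappear.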